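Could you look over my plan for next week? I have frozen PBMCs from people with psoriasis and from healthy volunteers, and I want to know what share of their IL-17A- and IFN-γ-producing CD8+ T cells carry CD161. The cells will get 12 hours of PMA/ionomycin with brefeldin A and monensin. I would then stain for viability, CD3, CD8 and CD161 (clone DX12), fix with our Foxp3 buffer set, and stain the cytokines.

Move anti-CD161 out of the surface mix and add it after permeabilization, with the cytokine antibodies. Stimulation this strong sharply lowers surface CD161, apparently through internalization, so your current order would call many responding cells negative. DX12 can still bind after treatment with a Foxp3 buffer set, and it recovers at least part of the missing signal.

1. Keep unstimulated cells from every donor and process them identically.
2. Apply the viability dye, then surface-stain CD3 and CD8.
3. Fix, permeabilize and block Fc receptors.
4. Add DX12, anti-IL-17A and anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C.
5. Wash twice in permeabilization buffer and acquire.
6. Gate with permeabilized fluorescence-minus-one controls, and check a CD161-negative population in the same tube for nonspecific binding.

For each cytokine, divide the number of CD161+ CD8+ T cells producing it by the number of all CD8+ T cells producing it. Report this as combined surface and intracellular CD161.

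The evidence is limited and the size of the bias is uncertain, so check it in a few donors first. Split their stimulated and unstimulated cells between the two staining orders. For each order, calculate retention as the stimulated CD161+ frequency divided by the unstimulated frequency. The new order should bring this closer to one. If it stays low, examine cell death and shorten the stimulation. In unstimulated cells, the orders should roughly agree. A drop after permeabilization suggests epitope damage, while a rise suggests background or an existing intracellular pool.

Recovery may be incomplete, and some signal could be new protein trapped by the transport inhibitors. If you need to know which cells carried CD161 before activation, sort them before stimulating. Keep measuring IL-17A directly, because CD161 is a poor surrogate for it here.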